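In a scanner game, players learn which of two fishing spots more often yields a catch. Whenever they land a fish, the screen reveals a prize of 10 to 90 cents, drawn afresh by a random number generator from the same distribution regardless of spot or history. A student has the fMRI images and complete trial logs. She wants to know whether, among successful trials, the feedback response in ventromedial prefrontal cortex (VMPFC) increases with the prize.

**1. What would be wrong with quickly dismissing a prize effect as unmeasured confidence?**

It would blame a variable that cannot explain the slope. That objection applies to the learned value of a chosen option, which rises together with the player's certainty of choosing correctly. Because VMPFC activity also correlates with certainty, testing learned value requires trial-by-trial confidence ratings in the same regression.

**2. Which detail settles the matter here?**

Prize size is random and is revealed only after the decision. Among catches, a hesitant player is as likely to receive 90 cents as an assured one. Any lingering confidence signal may add noise, but it has no systematic relationship with the amount.

**3. How should she proceed?**

She should run the ordinary parametric analysis. She models cues, button presses, catches and misses as separate events, and modulates catches by the mean-centred prize. She then extracts each player's prize coefficient from an independent VMPFC mask and runs a one-sample t-test. A reliably positive coefficient supports sensitivity to the amount received, with no ratings needed.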